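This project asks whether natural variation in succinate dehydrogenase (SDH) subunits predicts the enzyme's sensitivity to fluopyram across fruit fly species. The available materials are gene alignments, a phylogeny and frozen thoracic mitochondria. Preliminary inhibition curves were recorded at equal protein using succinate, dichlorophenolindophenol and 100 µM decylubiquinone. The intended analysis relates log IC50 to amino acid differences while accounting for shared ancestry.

The 100 µM decylubiquinone matters because it competes for fluopyram's binding site. Under simple competition, IC50 = Ki × (1 + [Q]/Km), so a variant that changes affinity for the artificial quinone could be mistaken for one that changes fungicide sensitivity. The regression will therefore use new measurements.

1. We will assay succinate:cytochrome c reductase without added quinone, loading all species at similar uninhibited SDH activity.

2. Mitochondria will be preincubated with 10 mM succinate and then fluopyram, with cyanide, rotenone and constant DMSO. Reactions will start with 45 µM oxidized cytochrome c.

3. Rates at 550 nm, minus a 20 mM malonate blank, will be fitted to v/v0 = 1/(1 + ([I]/IC50)^h), with vehicle rate v0 and slope h.

4. Parallel titrations on 20 mM glycerol-3-phosphate will test complex III using endogenous quinone. Species whose control IC50 is much higher will enter the main regression. The rest will be reported separately, because their inhibition cannot be assigned to SDH alone.

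The bias is of uncertain size, so we will also compare percent inhibition with and without 80 µM decylubiquinone.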